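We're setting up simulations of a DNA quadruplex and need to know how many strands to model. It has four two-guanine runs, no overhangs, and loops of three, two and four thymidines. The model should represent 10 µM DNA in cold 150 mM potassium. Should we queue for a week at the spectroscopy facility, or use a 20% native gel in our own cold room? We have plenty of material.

With the gel, a single distance would have to choose between related structures. Migration depends on both shape and size, so unlike molecules can finish level, and we tend to see whichever we expected. On pulsed-field gels, a circular plasmid cut open by nuclease can settle on the band of a linear one, and only sequencing or specific probes expose the second plasmid.

There the count comes out low, whereas yours would come out high. Multistranded quadruplexes run just behind unfolded strands, but so does a chair with three anticlockwise loops. Your loop lengths suggest that chair, although the precedents are few. You could spend your computing allocation on a dimer that is barely present.

Join the queue, because loop topology is enough to make a one-stranded, two-tetrad fold run like a multimer. Ask for imino NMR followed by transfer into D2O. Eight peaks, several above 12.0 ppm and all lost immediately, indicate a monomer. Peaks mostly below 11.7 ppm, some surviving overnight, indicate multimers. At 400 µM you may see both, so dilute DNA and potassium tenfold in separate tubes, and identify monomer peaks by their relative growth. Also record heating and cooling at 295 nm, 0.2°C per minute and 10 µM. If there is no hysteresis and the monomer peaks dominate on dilution, model one strand.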